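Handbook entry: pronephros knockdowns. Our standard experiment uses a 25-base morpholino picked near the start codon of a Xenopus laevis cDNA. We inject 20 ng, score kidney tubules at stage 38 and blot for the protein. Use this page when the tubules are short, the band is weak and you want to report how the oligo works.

1. Align the target to genomic DNA, because cDNA hides exon boundaries.
2. Flag junction-spanning targets. Roughly 12 consecutive paired bases can cause intron retention, although how often is unknown.
3. Flag targets inside internal exons, start codon included, since those exons can be skipped.
4. Run RT-PCR at 20 ng from the exons flanking the junction or targeted exon, because blots cannot distinguish blocked translation from blocked splicing. Retention lengthens the product, and skipping shortens it.
5. Include DNase treatment, no-reverse-transcriptase reactions and control-injected siblings, as DNA and pre-mRNA mimic retention. Sequence any new bands.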